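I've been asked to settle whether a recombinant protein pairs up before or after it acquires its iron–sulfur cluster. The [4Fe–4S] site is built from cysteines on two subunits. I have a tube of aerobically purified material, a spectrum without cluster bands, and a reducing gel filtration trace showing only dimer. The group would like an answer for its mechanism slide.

A quick answer of "before" could double the apo size and reverse the assembly sequence. The spectrum tells me that the cluster is missing, but something colorless, perhaps zinc, may have taken its place between the subunits. Reductant wouldn't dislodge it.

My priority is therefore to empty the site properly. I'll use 100 mM dipicolinic acid and 25 mM MOPS at pH 7.0 for a night at room temperature. I won't trust a few minutes in EDTA. Treated and untreated aliquots will then go over one calibrated column, equally concentrated, in degassed buffer with reductant. If only the treated one becomes monomeric, metal is the likely link.

To learn where it sits, I need alanines in place of the bridging cysteines, plus a circular dichroism spectrum to show I haven't wrecked the fold. That mutant should be monomeric whether chelated or not. Any additional cluster site gets its own deletion, so I can tell whether the bridge is sufficient.

After that I must show that cluster brings the subunits together. I'll remove the chelator, add 5 mM DTT and at most a twelvefold excess of ferric chloride and sodium sulfide in the glovebox, and desalt next morning. I'd expect partial conversion, with color in the dimer peak, none in unloaded monomer, and no mutant dimer.

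Iron and acid-labile sulfide assays follow immediately, since even anaerobic clusters may last only hours. If cluster is confined to dimers, I'll divide bulk iron per two subunits by 4f, f being the dimeric fraction of protein. That gives clusters per dimer, from which I subtract any at other sites.

Agreement across these tests means "on cluster binding." A dimer that outlasts mutation and verified stripping probably has its own interface. This reasoning has slim experimental backing, so I'll request metal analysis on both aliquots. The slide should also say "in vitro," because cellular partners could change things.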